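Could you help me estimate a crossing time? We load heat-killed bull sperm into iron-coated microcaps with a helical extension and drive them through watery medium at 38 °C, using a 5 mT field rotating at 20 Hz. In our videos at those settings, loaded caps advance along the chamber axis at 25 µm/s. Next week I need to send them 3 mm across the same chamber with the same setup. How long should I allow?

Allow about two minutes, since 3,000 µm divided by 25 µm/s is 120 seconds.

Speed estimates for magnetic caps need extra care when a live sperm supplies the thrust and was filmed without its static steering field. Turning that field on can raise speed roughly 1.6-fold at an unchanged beat frequency, probably because restraining the head's yaw alters the flagellar waveform. Your cells are heat-killed, so there is no beat to respond. The rotating field supplies the propulsion, and you have already measured at your working settings. Use your speed as it stands.

For the run, keep the field strength, rotation rate, medium and temperature as they were in the videos. Calculate a crossing time for each tracked cap by dividing 3,000 µm by its axial speed, and make the recording long enough to cover the slower ones. Check as usual that the helices turn in step with the field, since those that fall out of step slow down. Then time the first crossing to confirm the schedule.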